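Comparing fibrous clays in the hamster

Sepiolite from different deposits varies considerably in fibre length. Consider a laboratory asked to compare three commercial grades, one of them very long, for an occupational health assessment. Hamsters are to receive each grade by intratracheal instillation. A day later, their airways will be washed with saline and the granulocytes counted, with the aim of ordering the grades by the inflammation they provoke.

A wash samples free cells in the spaces that fluid can enter. It misses cells within alveolar walls and may miss those in congested regions. Since long fibres can produce just these lesions, greater injury can yield a smaller count.

A sound design therefore divides every treatment and control group before dosing. Some animals supply lavage, while the others, killed at the same interval, supply unwashed lungs instilled with 10% formalin. All lobes are embedded flat, sectioned at 4 μm and stained with haematoxylin and eosin. An observer unaware of treatment rates infiltrates, early granulomas and interstitial thickening on a fixed scale.

Interpretation draws on the pair of results. Concordant measures establish an order, and two low values identify a weakly inflammatory grade. A grade with marked lesions but few recovered cells cannot be placed below its rivals, and is reported as tied or unresolved.

Support for this precaution is slender and comes from mice, with cell trapping still a hypothesis. A known inflammatory long fibre provides a local test: if it registers only in sections, the lavage ranking is unreliable.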